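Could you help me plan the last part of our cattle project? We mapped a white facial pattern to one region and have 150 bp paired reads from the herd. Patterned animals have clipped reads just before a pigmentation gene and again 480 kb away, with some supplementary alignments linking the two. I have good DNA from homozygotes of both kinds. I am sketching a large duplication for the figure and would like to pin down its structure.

An aligner can place reads from sequence absent in the reference on a short matching repeat elsewhere, clipping them where the match ends. An intact site can thus acquire a sharp cluster found only in carriers, so hold off on drawing the duplication.

First, list all clusters in the region with their mate and supplementary positions. Search both portions of the reads against the genome, looking for shared repeats and unmatched tails.

Spend most of your effort on sequencing across every site. Use long-range PCR on your contrasting homozygotes, with primers in cleanly aligned flanks and generous extension times, followed by long reads. Wherever patterned animals match the reference, the site is probably intact.

Next, correct the new allele's consensus with your short reads and splice it in according to its flanks, refining the junctions until carrier reads cross unclipped. Remap the herd. One sufficient variant will clear both clusters and leave noncarriers showing a deletion. If a cluster stays, check the assembly and look for another variant.

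Your sites may prove real, but for now label them only as trait-associated clipped reads.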